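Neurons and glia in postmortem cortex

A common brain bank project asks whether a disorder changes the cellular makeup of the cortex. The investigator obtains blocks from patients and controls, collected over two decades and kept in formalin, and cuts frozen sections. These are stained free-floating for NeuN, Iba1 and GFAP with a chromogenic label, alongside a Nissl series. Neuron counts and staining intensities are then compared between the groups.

A hasty report could describe neuronal loss with gliosis when the groups differ only in storage time. Years in formalin tend to weaken NeuN, Iba1 and Nissl staining, while GFAP can darken.

The largest error comes from the NeuN antibody. Rabbit monoclonal Abcam ab177487 works after a year of fixation but can miss nearly every neuron from about five years onward. Mouse monoclonal Abcam ab104224 can still reveal neurons at twenty. Both are monoclonal, so select on performance in equally old tissue.

Pilot ab104224 on the longest- and shortest-fixed blocks. After 20 minutes of heat retrieval in pH 6.0 citrate, incubate at 1:5,000 for 18 hours at room temperature. Choose one development time that suits both extremes. If only old sections are blank, confirm that neurons are present with cresyl violet and try another antibody.

Match groups for fixation duration, or include it as a covariate separately for each stain. The evidence is limited and laboratories disagree, particularly about GFAP, so plot your own donor means against fixation years before interpreting them.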